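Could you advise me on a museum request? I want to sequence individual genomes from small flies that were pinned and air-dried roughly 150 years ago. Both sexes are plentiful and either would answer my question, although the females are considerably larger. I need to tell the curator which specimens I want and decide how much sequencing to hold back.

Picking the biggest flies could leave you with the poorest genomes. Preservation apparently outweighs mass here, possibly because large bodies decay longer before drying. Ask mainly for males, as even a 1 mg male can suffice at this age.

Size your reserve to cover one third to one half of any females plus one tenth of the males, giving females first claim on it.

Findings are limited and inconsistent across labs, so begin by shallowly sequencing both sexes from one collection. Compare insert length, mapped fraction and duplication, and adjust accordingly.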